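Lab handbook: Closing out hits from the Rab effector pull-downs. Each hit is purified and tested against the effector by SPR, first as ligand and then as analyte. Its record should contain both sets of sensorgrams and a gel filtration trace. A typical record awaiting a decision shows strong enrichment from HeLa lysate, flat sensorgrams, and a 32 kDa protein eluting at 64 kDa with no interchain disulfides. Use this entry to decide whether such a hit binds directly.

Elution at twice the subunit mass means both runs tested dimers, whose interface could conceal a site exposed on lysate monomers.

1. Amine-couple the hit lightly, so most dimers have one tether.
2. Pulse with 10 mM glycine for 30–60 seconds, working from pH 3 toward 2, to release untethered subunits.
3. Confirm in running buffer that the immobilized signal has halved, because negatives are otherwise inconclusive.
4. Reinject effector, keeping hits that bind specifically and dose-dependently.
5. Include an unrelated acid-treated protein, because precedent is slim and acid can create stickiness.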